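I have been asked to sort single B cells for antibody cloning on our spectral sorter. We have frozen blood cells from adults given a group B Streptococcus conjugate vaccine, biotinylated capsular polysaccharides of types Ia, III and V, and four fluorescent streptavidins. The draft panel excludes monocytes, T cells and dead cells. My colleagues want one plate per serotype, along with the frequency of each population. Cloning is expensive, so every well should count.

What else could make a B cell bind these probes? The capsules end in α2,3-linked sialic acid, and some B cells apparently capture that through Siglecs. They are real B cells, so my dump channel will keep them. They bind the sugar itself, so they will ignore a streptavidin decoy and take up both colours of a probe. Spectral unmixing cannot help with real binding, and I would be cloning irrelevant antibodies. I need to block Siglec-9 first.

I will give each serotype its own colour pair and keep an unused pair for background. I will assemble each colour separately, adding streptavidin gradually to reach four moles of polysaccharide per mole, then quench with 28 µM biotin and spin at 2,500 × g for five minutes.

The cells get viability dye and Fc block in PBS, then surface antibodies, each for 20 minutes on ice and followed by a wash in PBS with 0.5% BSA and 2 mM EDTA. **Next comes unlabelled anti-Siglec-9 at 10 µg/mL.** The timing is unsettled, so I will try 15–20 minutes on ice without washing. After saving a no-multimer control, I will add probes, titrated around 2.5 µg/mL, for 30 minutes on ice and wash.

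**I will sort only cells that show their serotype's two colours and neither of the others.** Cells binding several serotypes get a separate tally, since some may be truly cross-reactive.

Evidence for the block is thin, so I should rehearse on split aliquots. Blocking ought to shrink the cross-reactive group and spare the single-serotype groups. I will also compete with unmodified polysaccharide at 100 µg/mL for 30 minutes, expecting only the matching population to fall. That needs a mismatched serotype alongside it, because free capsule could occupy Siglecs too. Finally, antiserum-coated beads should bind only their own probe, and the unused pair will give me my detection limit.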